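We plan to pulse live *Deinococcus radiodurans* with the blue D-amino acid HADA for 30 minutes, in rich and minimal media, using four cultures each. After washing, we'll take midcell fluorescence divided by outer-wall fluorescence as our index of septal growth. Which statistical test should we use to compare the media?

Before choosing, consider that your ratio assumes the probe reports equally well from two places. Wherever labeling is inefficient, even vigorous synthesis reads low.

In your organism, a similar pulse of BADA labels the periphery but leaves growing septa essentially dark. The cause isn't known, and the smaller HADA may behave differently. If it shares the pattern, though, your numerator will be mostly background, and a real difference could vanish.

Run a pilot in each medium, adding 15 µM Nile Red for the final 15 minutes. Wash, locate septa by their membranes, and inspect HADA at those positions. If they label well, compare culture means with Welch's t-test, describing the result as relative incorporation. If they're dark, drop the ratio. Check that HADA stays in place, chase for one measured doubling, and compare the lengths of unlabeled, septum-derived wall before and after, in stage-matched cells, with a Mann–Whitney test.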